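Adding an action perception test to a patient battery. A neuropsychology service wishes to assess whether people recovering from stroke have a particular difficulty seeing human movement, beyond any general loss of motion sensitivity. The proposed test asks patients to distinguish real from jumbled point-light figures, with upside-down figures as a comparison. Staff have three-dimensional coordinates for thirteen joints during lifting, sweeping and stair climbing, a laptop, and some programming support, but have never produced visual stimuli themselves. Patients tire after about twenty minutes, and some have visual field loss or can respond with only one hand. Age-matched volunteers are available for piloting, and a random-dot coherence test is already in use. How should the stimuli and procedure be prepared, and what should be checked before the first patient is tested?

I would build a ten-minute test showing one central figure at a time, with untimed "person" or "jumbled" answers entered by the examiner.

1. Fill gaps in the coordinates, resample to the laptop's refresh rate, remove overall travel and choose a clear viewing angle. In PsychoPy, draw two-second clips of white dots on black, about 6 cm tall, viewed from 57 cm.
2. Make jumbled figures by relocating each dot's trajectory randomly within the figure's bounds, preserving local motion. Flip both kinds vertically for inversion. If you jumble timing instead, put the joints within each limb out of step, since shifting whole limbs can leave even healthy viewers with no upright advantage.
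3. Give ten practice trials, then 40 per orientation, half jumbled, in short blocks with rests. Score d-prime to separate sensitivity from bias.
4. Pilot on volunteers, checking that they can name each action. Aim for about 85 to 90% correct upright and clearly lower but above chance inverted, adding masking dots if necessary. Then collect norms from 20 to 30 volunteers on both this and the coherence test.
5. Check playback smoothness and total duration. Screen patients for acuity, neglect and comprehension, and confirm that they see the whole figure, moving it into intact field if needed, with controls tested at that position.

Use Crawford and Garthwaite's single-case methods to test whether upright performance is disproportionately poor relative to coherence. Treat inversion as supporting evidence, since its effect necessarily shrinks near chance.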